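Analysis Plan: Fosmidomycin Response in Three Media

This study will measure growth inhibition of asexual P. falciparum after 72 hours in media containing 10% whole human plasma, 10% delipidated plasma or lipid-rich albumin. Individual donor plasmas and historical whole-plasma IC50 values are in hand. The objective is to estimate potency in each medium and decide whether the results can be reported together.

Rationale. Media will be analyzed separately, even if untreated growth matches. Prenol salvage is dispensable in untreated parasites but protects them when isoprenoid synthesis is inhibited. Plasma at 10% supplies enough salvageable lipid, probably geranylgeraniol, that we anticipate a roughly threefold lower IC50 after delipidation.

1. Every donation will be divided into whole and delipidated portions so that donor variation does not mask the difference.

2. Extracted portions will be dialyzed to remove solvent. Their medium will contain 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.

3. The delipidated pilot will use nine concentrations in twofold steps, with the middle one at one third of the whole-plasma IC50. We will revise the range until both plateaus are captured.

4. Paired media will share a run. For each donor, we will compute R = IC50(whole)/IC50(delipidated). The primary estimate will be exp(mean(ln R)), with its confidence interval calculated on the log scale.

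5. A rescue arm will receive 5 µM geranylgeraniol. Its drug range will extend upward to accommodate an IC50 increase of tenfold or more.

6. A prenol kinase knockout will be included if obtainable, with dilutions low enough to capture a sensitivity increase beyond tenfold. It should show no rescue and little response to delipidation. If it shifts as much as the control line, we will investigate other causes, including residual solvent.

Interpretation. No medium will be designated a salvage-free reference. Lipid-rich albumin contains geranylgeraniol, and delipidated cultures may obtain prenols from erythrocytes or incomplete extraction. Greater knockout sensitivity within either medium will be read as evidence of remaining salvage.

Limitations. The anticipated shift rests on narrow evidence and serves only to position the dilutions. Our measured ratios will replace it. This design will not identify the protective lipid, and conclusions will not extend to other drugs or to patient treatment.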